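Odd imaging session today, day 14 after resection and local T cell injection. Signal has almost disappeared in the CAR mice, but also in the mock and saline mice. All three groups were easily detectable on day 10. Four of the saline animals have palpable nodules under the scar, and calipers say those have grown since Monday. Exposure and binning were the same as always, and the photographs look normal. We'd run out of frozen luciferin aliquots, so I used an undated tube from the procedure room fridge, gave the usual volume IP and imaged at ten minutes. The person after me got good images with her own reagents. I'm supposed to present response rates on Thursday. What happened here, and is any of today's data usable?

The fridge tube is almost certainly the problem. Luciferin degrades in solution, and an undated tube could also be a dilute stock meant for cell culture. Signal fell in every group while saline tumors grew, which argues against a real response, and the next user's images clear the instrument. Missed IP injections affect occasional mice, rarely a whole cohort.

Reimage today or tomorrow with fresh D-luciferin, borrowing from your colleague if necessary. Use 15 mg/mL in sterile-filtered DPBS at 150 mg/kg, or your established dose, with your usual timing and settings. Start with a saline mouse bearing a nodule, and if its signal returns, image the rest. You can confirm the cause in minutes by comparing equal dilutions of old and fresh substrate on luciferase-positive cells. If that mouse stays dark, image every five minutes for half an hour to catch a delayed peak, and check that the emission filter is open.

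Today's calipers, weights and photographs are usable, but the luminescence isn't, even normalized to saline. Keep the files and record why you excluded the entire session. On Thursday, present the repeat scan under its actual study day. If you can't get one, show imaging through day 10 plus palpable recurrences, and leave imaging response rates pending.

When you make the new batch, freeze dated, single-use aliquots protected from light.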